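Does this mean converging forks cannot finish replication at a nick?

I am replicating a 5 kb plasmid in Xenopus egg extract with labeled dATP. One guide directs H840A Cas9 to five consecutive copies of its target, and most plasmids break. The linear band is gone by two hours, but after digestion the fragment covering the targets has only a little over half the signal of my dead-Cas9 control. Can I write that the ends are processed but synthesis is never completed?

Best answer: Cut back to one target before you write that. Five tandem targets can block the very synthesis you are looking for. Lingering Cas9 is the suspected reason, though that is unproven. Your linear band can vanish into high-molecular-weight products without the region being filled in.

With one target, fewer forks collapse, so the signal will rise even without repair. Correct for this using early undigested lanes: f = 2L/(L + C), where L and C are linear and circular monomers. The no-repair expectation is 1 − f/2, adjusted for replication efficiency. If f were 0.4, you would need to beat 80% of the dead-Cas9 signal, after normalizing both to a fragment your guide does not target. Allow about six replicates, and recover DNA with phenol–chloroform, since columns lose large products.

If you don't need Cas9, alternate six tet operators with five same-strand Nb.BsmI sites at a 23 bp repeat. Nick, gel-purify, prebind Tet repressor for an hour and include it in the extract. Expect nearly complete collapse, with synthesis close to the repressor-free control.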